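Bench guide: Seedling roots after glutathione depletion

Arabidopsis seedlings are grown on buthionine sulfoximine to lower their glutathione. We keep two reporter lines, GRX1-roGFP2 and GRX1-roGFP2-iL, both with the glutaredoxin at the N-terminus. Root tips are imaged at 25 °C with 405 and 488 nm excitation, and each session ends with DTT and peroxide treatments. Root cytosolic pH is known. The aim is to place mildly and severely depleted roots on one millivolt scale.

1. Assign each fusion its own midpoint: about −290 mV for GRX1-roGFP2 and −243 mV for GRX1-roGFP2-iL. Borrowing the free sensors' values seems safe because catalysts leave equilibria alone, but an attached domain can alter disulfide stability. Entering −280 mV for GRX1-roGFP2 makes roots appear about 10 mV too oxidized.
2. Verify these values if you can, since support is limited and the smaller iL shift may be measurement error. Equilibrate free and fused proteins side by side for 2–3 hours in degassed pH 7.0 buffers. Use reduced/oxidized DTT (−323 mV) for roGFP2 and dihydrolipoate/lipoate (−290 mV) for iL.
3. Convert background-corrected 405/488 ratios using OxD = (R − Rred)/[k(Rox − R) + (R − Rred)], where k is oxidized over reduced 488 nm intensity. Measure k and both endpoints in roots, because in vitro values may not transfer.
4. Calculate E = midpoint + 12.85 ln[OxD/(1 − OxD)] − 59.16(pH − 7). Report both midpoints and the pH, because midpoint errors do not cancel between constructs.
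5. Near 10% or 90% oxidation, consult the other line, because precision deteriorates there.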